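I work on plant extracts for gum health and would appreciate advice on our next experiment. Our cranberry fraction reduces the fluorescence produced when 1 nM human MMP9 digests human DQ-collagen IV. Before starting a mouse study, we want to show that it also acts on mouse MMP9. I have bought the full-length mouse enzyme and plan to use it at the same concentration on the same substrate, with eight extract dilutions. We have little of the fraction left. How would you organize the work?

Save your fraction for a gelatin assay with both enzymes. Mouse MMP9 at 1 nM reportedly fails to digest human DQ-collagen IV detectably, although it cleaves gelatin and peptide. Your untreated mouse wells would probably sit at the blank, and dark treated wells would tell you nothing about the extract.

Begin without extract, and label each combination by enzyme and substrate species. Incubate both enzymes with APMA overnight at 37°C in a buffer of 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

The next morning, read them for 30 minutes on 25 µg/ml porcine DQ-gelatin, with twofold dilutions centered on 0.25 nM for human and 1 nM for mouse. Calculate (sample slope − blank slope) / enzyme concentration, and choose amounts for which that value holds steady and the signal is clearly above background.

Try your original conditions too, since the evidence against them is modest. Give each enzyme at 1 nM three hours at 37°C with 25 µg/ml collagen, measuring emission at 515 nm with excitation at 495 nm. Expect only the human trace to climb. Provided that the mouse enzyme digested gelatin, your purchase is active. If it digested neither substrate, resolve its activation or quality first.

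Now run your eight dilutions against both enzymes on gelatin. Include vehicle controls and a no-enzyme blank at each dilution. Colored extracts can dim fluorescence, so also add the fraction to predigested gelatin to check for interference. Calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)], subtracting the matching blank from each rate, and compare the two gelatin curves.

Report your earlier collagen result as applying to the human enzyme. A flat mouse trace in this assay does not tell you whether MMP9 degrades basement membranes in mouse gums.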